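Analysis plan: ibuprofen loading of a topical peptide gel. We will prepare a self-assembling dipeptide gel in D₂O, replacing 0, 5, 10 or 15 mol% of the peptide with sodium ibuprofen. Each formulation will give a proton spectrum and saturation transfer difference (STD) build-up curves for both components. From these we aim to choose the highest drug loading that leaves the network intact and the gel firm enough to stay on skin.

Loading will be chosen by rheology. In some amino acid gels, gelator STD falls whether an additive stiffens, softens or leaves the gel unchanged, which is reason to check before treating a fall here as peptide displacement.

1. Each formulation will have a drug-free partner with the same peptide concentration and age.
2. Dissolved peptide will be integrated against a coaxial standard, with a 10-second recycle delay.
3. Saturating only the network, we will calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities, fit STD(t) = STDmax[1 − exp(−kt)] and compare initial slopes, STDmax × k.

Peptide slopes within about 10% of the partner's will count as dilution or noise. A lower slope with more dissolved peptide will flag possible softening. A lower slope without extra dissolved peptide makes net displacement unlikely, and the drug may be joining the fibres. Those gels will undergo wet-gel carbon-13 cross-polarisation magic angle spinning to detect rigid ibuprofen, and powder diffraction to detect separate crystals.

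We will advance the highest loading that meets our stiffness target without releasing extra peptide.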